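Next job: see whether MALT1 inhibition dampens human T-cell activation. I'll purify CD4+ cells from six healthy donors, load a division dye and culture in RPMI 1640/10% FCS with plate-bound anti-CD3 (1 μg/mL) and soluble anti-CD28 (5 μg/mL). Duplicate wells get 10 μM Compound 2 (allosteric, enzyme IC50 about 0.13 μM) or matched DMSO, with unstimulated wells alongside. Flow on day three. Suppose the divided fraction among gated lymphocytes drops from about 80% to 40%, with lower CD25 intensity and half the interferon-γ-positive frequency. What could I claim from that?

We have three readouts moving together, so let's ask what else could move them. One candidate is cell death, since a lymphocyte scatter gate isn't a viability stain. To turn 80% divided into 40% purely by adding dead, undivided cells, those cells would have to make up half the treated gate. Most dead cells shift to lower forward scatter, so killing on that scale should be obvious in the plots and cell recovery. It is unlikely to hide there, and a viability dye would settle it cheaply. Our gate should also include the large blasts.

Then there is the dose, which is about 77 times the enzyme IC50. That sounds high, but serum binding, cell entry and the need for sustained inhibition over three days all raise the concentration required in culture. An allosteric inhibitor is also less likely to hit other proteases than a reactive active-site one. Off-target activity isn't excluded, but we don't need it to explain this result. MALT1 protease supports NF-κB signalling and stabilises activation transcripts, including IL-2, while its scaffold function can persist under inhibition. Partial suppression of division, CD25 and interferon-γ is just what we would expect.

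Provided the effect holds across the paired donors, we can claim that 10 µM Compound 2 dampens anti-CD3/CD28-driven activation of human CD4+ T cells, reducing proliferation, CD25 expression and the frequency of interferon-γ-positive cells, consistent with MALT1 protease inhibition. We should report 80% versus 40% as the divided share of day-three cells, because dividing cells multiply and this isn't the share of starting cells that responded. A dose response alongside reduced cleavage of a substrate such as CYLD or RelB would strengthen the attribution to MALT1.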